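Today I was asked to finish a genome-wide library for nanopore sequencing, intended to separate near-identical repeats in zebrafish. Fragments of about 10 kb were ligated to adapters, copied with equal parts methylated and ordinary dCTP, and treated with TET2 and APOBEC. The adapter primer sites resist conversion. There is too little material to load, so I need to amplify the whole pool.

I should replace half the dCTP in this amplification with 5-methyl-dCTP, giving 100 µM of each alongside 200 µM of each remaining nucleotide. Whatever the sequencer, these are long deaminated templates, which ordinary dNTPs may fail to amplify. The substitution can restore yield without changing base pairing. I need a long-range enzyme that tolerates both it and uracil.

The benefit is unproven for whole-genome pools, so I will first compare full-length yield with and without it on a gel. I must also check whether the artificial methylation disturbs nanopore basecalling.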